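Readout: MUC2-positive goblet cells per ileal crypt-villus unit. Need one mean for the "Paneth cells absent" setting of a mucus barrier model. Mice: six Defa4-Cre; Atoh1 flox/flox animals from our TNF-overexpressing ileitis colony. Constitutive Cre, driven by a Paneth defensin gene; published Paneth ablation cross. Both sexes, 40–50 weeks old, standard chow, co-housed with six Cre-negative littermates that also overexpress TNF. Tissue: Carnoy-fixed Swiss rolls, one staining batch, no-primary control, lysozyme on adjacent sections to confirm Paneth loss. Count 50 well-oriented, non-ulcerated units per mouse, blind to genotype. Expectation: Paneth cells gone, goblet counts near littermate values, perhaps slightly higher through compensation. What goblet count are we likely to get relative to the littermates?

The measurement itself is well protected. Carnoy fixation preserves mucin, a single batch and blind counting limit technical bias, and co-housed littermates that also overexpress TNF provide the right comparison. Excluding ulcers avoids scoring missing epithelium as missing goblet cells. Inflammation can empty goblet cells of MUC2, although that should separate the groups only insofar as their disease differs.

The expectation depends more heavily on the deletion staying within Paneth cells. Atoh1 is needed to make every intestinal secretory lineage, including goblet cells. A defensin promoter restricts where Cre is expressed, but the deletion is permanent and passes to any descendants. In a healthy young mouse, Paneth-lineage cells rarely have lasting descendants, so the cross can reasonably be selective.

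These mice, however, will have had months of ileitis. Injury and inflammation can return Paneth cells and their precursors to a stem-cell state, and losing Atoh1 removes a factor that holds them to secretory fate. A recombined cell may therefore survive as an Atoh1-null stem cell. If its clone takes over a crypt, that crypt will supply absorptive cells but no goblet cells. Even infrequent events could matter, because Cre is constitutive and converted crypts have had 40 to 50 weeks to accumulate and spread by fission during repair.

Nothing in the plan excludes this. The littermates share the TNF drive, but their reverting cells retain Atoh1. Lysozyme would be absent whether Paneth cells alone or all secretory cells had been lost. Converted units could also be well oriented and free of ulcers, so they would enter the count. Modest compensation in unconverted crypts would be unlikely to offset many such units.

I would therefore expect goblet counts below littermate values, possibly far below, with goblet-free crypts and villus stretches among more normal ones. The size of the deficit cannot be predicted from these details. The mean should not be used for "Paneth cells absent" unless the existing rolls first show that the other secretory lineages are intact. I recommend staining an adjacent section for chromogranin A, and reading extended patches that lack both goblet and enteroendocrine cells as general secretory failure, which would make this cohort unsuitable for that model setting.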